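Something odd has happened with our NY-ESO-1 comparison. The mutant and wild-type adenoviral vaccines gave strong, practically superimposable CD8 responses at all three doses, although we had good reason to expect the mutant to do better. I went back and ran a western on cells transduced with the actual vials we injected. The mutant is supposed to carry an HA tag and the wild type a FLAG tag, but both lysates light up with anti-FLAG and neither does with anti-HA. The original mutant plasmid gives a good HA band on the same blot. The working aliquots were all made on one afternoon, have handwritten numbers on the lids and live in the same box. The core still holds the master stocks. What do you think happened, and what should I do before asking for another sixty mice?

Almost certainly both groups received wild-type vector, most likely through a mix-up during aliquoting. That explains the tags and the superimposable responses, and your plasmid control shows that the HA antibody works. Less likely, the mutant master is itself wrong because the wrong plasmid or seed virus was used. Either way, treat the mutant as untested.

Quarantine the box and ask the core for fresh samples of both masters. PCR and sequence the inserts, covering the mutation and tag, from those and the injected vials, with the plasmids as controls. Look for mixed peaks, and repeat the western with the masters in parallel.

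If the masters are correct, you only need new aliquots. If the mutant master is wild type or mixed, sequence the plasmid the core received and have the virus rescued again from verified DNA. Aliquot one construct at a time, using printed labels, different cap colours and separate boxes.

Request mice once an aliquot from each new batch has passed identity, expression and titre checks. Your first experiment still provides a wild-type dose response, so use it to size the repeat. If all three doses gave similar responses, go lower, where an advantage may have room to show. Should the verified mutant still tie, try a weaker format such as low-dose mRNA before dropping it, since even diluted adenovirus may make enough antigen per cell to hide a difference.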